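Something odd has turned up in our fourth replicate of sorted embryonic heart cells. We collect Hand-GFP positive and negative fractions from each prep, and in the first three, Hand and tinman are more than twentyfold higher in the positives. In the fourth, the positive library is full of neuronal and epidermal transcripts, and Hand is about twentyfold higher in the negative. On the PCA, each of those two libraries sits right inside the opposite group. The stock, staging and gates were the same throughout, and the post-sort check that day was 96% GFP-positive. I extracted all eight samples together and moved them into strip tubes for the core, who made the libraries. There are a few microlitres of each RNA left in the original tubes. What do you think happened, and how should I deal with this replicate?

The positive and negative samples were almost certainly swapped, most likely during transfer into the strip tubes, or otherwise at extraction or the core. A poor sort would weaken the enrichment, whereas yours is fully reversed, and the 96% check shows the sort worked.

1. Run RT-qPCR for Hand, tinman and a reference such as RpL32 on about 1 µl from each original replicate four tube, with a good pair as a control.
2. If the original positive is Hand-high, the swap happened at transfer or later. Relabel the libraries, and ask the core to check its plate map and index sheet.
3. If the originals are reversed too, the mix-up happened at collection or extraction. Relabelling is still reasonable if GFP reads, counted by adding the reporter to your reference, are also cleanly reversed and the other six samples look right.
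4. Record the correction in your sample sheet, leave the raw files untouched, and mention it in the methods. Run the analysis with and without replicate four to show that your conclusions don't depend on it.

A clean swap needs no resequencing. If the checks suggest mixing instead, remake the libraries from the leftover RNA if that is clean, or drop the pair and use your three good replicates.

Strips are easily turned around, so next time mark one end, number every tube and photograph them beside the originals.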